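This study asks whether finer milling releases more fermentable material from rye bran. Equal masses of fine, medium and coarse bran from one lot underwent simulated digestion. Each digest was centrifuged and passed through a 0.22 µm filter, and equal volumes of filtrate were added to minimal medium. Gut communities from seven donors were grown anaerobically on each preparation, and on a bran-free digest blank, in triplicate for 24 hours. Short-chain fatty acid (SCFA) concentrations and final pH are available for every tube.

Milling comparisons need extra controls when the cultures contain particles of different sizes. Even non-nutritive particles can raise SCFA modestly, finer ones more so, and this can persist through 24 hours in 5% glucose. Findings differ among laboratories, so such experiments should check for it with inert beads of several sizes and masses in medium containing fermentable carbon.

Here the digests were filtered before inoculation. The communities never met the bran particles, and milling could affect them only through what passed into the liquid. Bead controls are unnecessary, and the standard analysis will proceed as follows.

1. We will check calibration standards and replicate agreement, excluding tubes only for documented technical faults.
2. We will sum acetate, propionate and butyrate to give total SCFA, the primary outcome, and average the triplicates for each donor and preparation.
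3. We will subtract each donor's digest blank, which accounts for acids arising from the inoculum, medium and digestive enzymes.
4. We will fit net SCFA ~ milling grade + (1 | donor), treating grade as a category. The donor term allows grades to be compared within each community.
5. We will inspect residuals for skew and unequal variance, and plot each donor's values to see whether one community drives the result.
6. We will report fine minus coarse, with its 95% confidence interval, as the primary contrast. Contrasts involving the medium grade or individual acids will be secondary, with Holm adjustment.
7. We will summarize final pH by grade, since strong acidification could limit fermentation.

Higher net SCFA from the fine-bran filtrate will be read as evidence that finer milling released more fermentable material during digestion. That conclusion will apply to extracts of this bran lot in batch culture, and we will not use it to predict stool concentrations.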